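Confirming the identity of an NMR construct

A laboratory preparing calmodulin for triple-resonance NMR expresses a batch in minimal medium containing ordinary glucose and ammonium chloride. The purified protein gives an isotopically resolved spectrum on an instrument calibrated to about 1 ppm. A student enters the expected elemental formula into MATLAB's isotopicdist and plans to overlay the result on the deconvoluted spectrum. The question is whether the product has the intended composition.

The student's overlay is the appropriate test. Simulated masses need special scrutiny when isotopicdist has its abundances changed to nearly pure ¹³C and ¹⁵N while its other settings remain at their defaults. Limited evidence indicates that its peaks can then be misplaced by many ppm. This batch, however, grew on ordinary glucose and ammonium chloride. Its isotopes are at natural abundance, the condition for which the program was designed, and there are no enrichments to fit.

Run the simulation with the default abundances. Make sure that both patterns are expressed as neutral masses, scale each to a maximum of 100, and compare the positions and heights of corresponding peaks. Use the intense central peaks, because the monoisotopic peak of a protein this large is usually too weak to see. For each pair, calculate the error in ppm as 10⁶ × (observed − simulated)/simulated.

Agreement across the envelope supports the intended composition. If the whole envelope is displaced, consider the usual chemical explanations, such as loss of the initiator methionine, which removes about 131 Da.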